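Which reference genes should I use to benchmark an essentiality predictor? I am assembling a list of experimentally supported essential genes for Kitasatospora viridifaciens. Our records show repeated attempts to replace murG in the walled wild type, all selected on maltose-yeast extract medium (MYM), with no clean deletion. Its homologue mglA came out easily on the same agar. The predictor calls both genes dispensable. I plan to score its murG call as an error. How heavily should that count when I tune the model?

Best answer: Leave murG out of the scoring until you have repeated the selection on another medium. Your records show only that deletions were not recovered on MYM. MglA can substitute for MurG in this species, and an established murG mutant grows and sporulates on MYM, although selecting it there can fail. You could be penalising a correct prediction.

To settle the label, deliver the construct again and select at 30°C on high-sucrose L-phase medium (LPMA, 20% sucrose), allowing up to two weeks. Run MYM in parallel, with your mglA deletion as a delivery control. Crucially, do not leave LPMA while restreaking for marker-resistant, backbone-sensitive clones, because gene loss happens at that second crossover. Check by sensitive PCR that none of the multiple chromosomes retains murG. Then shift the clones promptly onto MYM to avoid selecting wall-free variants. If independent clones form normal hyphae, record the gene as dispensable for growth on MYM, and note the recovery medium separately.

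Do not relabel other wall genes by analogy. Support for this effect is qualitative and limited to this one gene and species.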